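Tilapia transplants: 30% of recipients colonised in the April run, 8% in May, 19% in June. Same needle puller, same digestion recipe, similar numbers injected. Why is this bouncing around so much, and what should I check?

The likeliest cause is the donors. The same digestion and total cell count can deliver very different numbers of type A spermatogonia, since their share falls as males mature. Compare donor size and gonadosomatic index across runs, then pool several young males and dose by the number of large round live cells.

Recipient stage comes next. Tilapia develop quickly, so a day or two, or slightly warmer water, can shift larvae out of the receptive window. Compare ages and temperature logs, and standardise both. If you use busulfan-treated adults, check how well each batch was depleted.

Handling can also vary, as cells settle, clump and warm up during a session. Keep them cool, remix before each load, and check viability at the start and end. Looking at a few fish the next day will reveal leakage or weak labelling.

Check your sample sizes first, though. With only 25 fish scored per run, a true rate near 19% could give all three results by chance. With 100 per run, the April to May difference is very likely real.

If it is real and the records don't explain it, inject two donor preparations into each of two recipient batches on one day, and score about 50 per group blind at a fixed interval. See whether the rate follows the cells or the recipients.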